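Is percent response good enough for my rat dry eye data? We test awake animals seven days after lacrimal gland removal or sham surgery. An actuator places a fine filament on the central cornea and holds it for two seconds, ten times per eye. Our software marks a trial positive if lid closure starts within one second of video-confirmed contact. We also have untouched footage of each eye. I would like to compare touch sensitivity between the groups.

Your scoring window ends a full second before the actuator withdraws, and that settles it. Trouble arises when a window also includes the moment the filament comes off. Rats at this stage can respond less to pressure while often blinking at removal, so counting both may suggest hypersensitivity where the pressure response has dropped. Withdrawal blinks cannot enter your counts, so percent response is fine.

For each eye, divide positive trials by valid trials and multiply by 100. Keep trials in which the blink itself dislodged the tip, since that closure began under pressure. Compare the groups with one value per rat, averaging eyes if both had the same treatment, and give the difference and its confidence interval.

Make the usual checks as well. Shams should respond about half the time, so that a shift either way is visible. Run the software on one-second segments of your untouched footage too, because dry eyes blink more without stimulation. Then report the result as sensitivity at that force, stating both the hold and the window.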